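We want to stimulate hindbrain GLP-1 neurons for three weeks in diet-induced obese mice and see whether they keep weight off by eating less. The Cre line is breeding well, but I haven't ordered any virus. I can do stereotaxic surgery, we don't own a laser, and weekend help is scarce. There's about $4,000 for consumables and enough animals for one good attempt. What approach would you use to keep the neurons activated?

I'd use Cre-dependent hM3Dq with the agonist in the drinking water, which needs no laser or weekend injections. Order AAV8-hSyn-DIO-hM3Dq-mCherry and the matching DIO-mCherry control, and inject about 100 to 200 nL per side into the caudal NTS. Allow 10 to 12 weeks on high-fat diet, with surgery three to four weeks before treatment. Ready-made virus, drug, diet and histology should fit your budget.

My first choice of drug is water-soluble CNO, because its use in drinking water is well established. About 5 mg/kg/day is usual, though you may need much less. For a 45 g mouse drinking 3 mL daily, the usual dose is 0.075 mg/mL. Use light-protected bottles, replace them Monday, Wednesday and Friday, and weigh mice, food and bottles at each change. Aim for 10 to 12 weight-matched mice per group, all receiving CNO. Start on a Monday and measure daily that week, since mice that eat less also drink less and lower their own dose.

The main risk is that the response fades. Before committing the cohort, use three or four spare Cre-positive mice to confirm that IP CNO reduces intake, that the water works for a week, and that expression is on target. At the end of the real study, give an acute CNO challenge and perfuse 90 minutes later for Fos. If weight has rebounded but the neurons still respond, compensation is likelier than a failed DREADD.

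Use that pilot to set the dose too. Driving some NTS neurons hard causes a torpor-like state that can pass for appetite control, and yours may or may not do this. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg IP, taking temperature before and two hours after, plus energy expenditure if you can borrow calorimetry cages. Injected doses don't convert directly to water, so titrate that too, choosing the lowest concentration that cuts intake while sparing both.

Deschloroclozapine is a good alternative if conversion of CNO to clozapine concerns you, though it needs its own dose pilot. If drinking proves erratic, a four-week osmotic minipump gives steadier delivery, at the cost of another surgery and much of your budget. Cre-dependent NaChBac needs no drug, but you lose control over onset, so I wouldn't stake your one attempt on it.

To show that eating less explains the weight loss, add a pair-fed group if you can cover daily feeding. Otherwise, measure cumulative intake carefully, including the crumbs, because high-fat pellets shed badly.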